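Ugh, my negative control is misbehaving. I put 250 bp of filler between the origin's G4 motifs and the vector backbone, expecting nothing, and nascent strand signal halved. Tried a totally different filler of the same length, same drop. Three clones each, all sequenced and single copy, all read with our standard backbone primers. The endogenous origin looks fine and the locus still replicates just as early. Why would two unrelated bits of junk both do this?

My bet is that you moved your qPCR amplicon away from the origin. Your primers sit in the backbone, so either filler puts them 250 bp farther from where synthesis starts. Short nascent strands are most abundant at the start site, and fewer are long enough to span a more distant amplicon. That can plausibly halve the signal with no change in firing, even with kilobase-long strands, and it explains why the filler's sequence doesn't matter.

The quickest test uses the preps you already have. In the construct without filler, measure a new amplicon 250 bp farther into the backbone. If that also reads about half, distance accounts for the drop. Then compare all the constructs with amplicons the same distance from the 3′ end of the last G4, within about 20 bp, even if that takes different primers. Ideally, place them downstream along the G-rich strand, where initiation is expected. Make sure they are specific to the construct if that origin also exists elsewhere in the genome. Quantify each pair against genomic DNA from the same clone and normalize to the endogenous origin. If the signals now match, your negative control is fine.

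If the drop persists at matched distance, the spacing may really matter, for example by separating the G4s from a helpful flanking element or shifting a nucleosome over the start site. Unchanged timing doesn't exclude this, because neighboring origins can keep a locus early. Tile four or five amplicons across roughly 2 kb and plot them by distance from the G4s. A displaced peak of similar size means initiation has moved, while a uniformly lower one suggests weaker firing or initiation spread over a wider zone. In that case, try fillers of 50, 100 and 250 bp, plus one that replaces 250 bp of existing flank without changing the length.

I wouldn't reclone anything yet. For future constructs, build in a unique primer tag at a fixed distance from the G4s, and always collect the same size fraction, since that sets how steeply the signal falls.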